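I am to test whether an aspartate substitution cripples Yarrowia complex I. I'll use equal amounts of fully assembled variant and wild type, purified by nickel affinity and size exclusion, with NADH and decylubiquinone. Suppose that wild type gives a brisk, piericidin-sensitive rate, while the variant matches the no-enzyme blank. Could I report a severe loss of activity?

The usual objection would be failed assembly, but I'll be comparing equal amounts of intact complex.

What gives me pause is attributing a shared substrate's consumption to a single catalyst, since any other consumer raises the total. NDH2, the alternative dehydrogenase, can variably survive both columns and make inactive mutants seem active and piericidin-resistant. Believing a residual rate would therefore require deamino-NADH, which NDH2 essentially doesn't use.

Here, though, there would be no residual rate to explain. NDH2 may be present, but it can only add activity, and it cannot account for wild type's piericidin-sensitive rate. I can keep NADH, show the variant beside the blank and wild type, and report no detectable quinone reductase activity under these conditions.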